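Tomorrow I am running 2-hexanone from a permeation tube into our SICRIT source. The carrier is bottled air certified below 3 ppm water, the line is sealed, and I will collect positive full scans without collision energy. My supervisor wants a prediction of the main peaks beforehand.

I predict fragments at m/z 45 and 55, with little MH⁺ at 101 or NO⁺ adduct at 130. Air this dry can still protonate, through m/z 29, probably N₂H⁺. The proton affinity gap between ketone and N₂ is roughly 320–350 kJ/mol, enough to break nearly every ion. The scan should thus resemble collision-induced dissociation of MH⁺. Since the mechanism is inferred, I will look for 29 in a blank, then humidify the carrier, fragment the recovered 101 near 20 V in argon and compare the patterns.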